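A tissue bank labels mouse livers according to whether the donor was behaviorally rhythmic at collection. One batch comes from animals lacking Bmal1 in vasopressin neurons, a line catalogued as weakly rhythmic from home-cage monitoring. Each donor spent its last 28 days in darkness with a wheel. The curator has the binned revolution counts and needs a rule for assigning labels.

Fold a record into K cycles of P bins. With column means M_h, grand mean M and overall variance s², the chi-square periodogram statistic is

Q = K Σ(M_h − M)² / s².

For independent noise, Q averages about P − 1.

Now let a waveform of variance v persist for only m cycles. Folding scales its amplitude by m/K, so it contributes approximately

K × P × v × (m/K)² / s² = Pvm² / (Ks²).

This contribution can make Q significant long after the rhythm ends. That matters here because, despite their persistent home-cage rhythms, most such mice stop running rhythmically after roughly 10–20 days in darkness. Thus m may be only half of K.

In a window beginning after the loss, m is zero and the contribution vanishes. Therefore, compute Q separately for days 1–7 and 22–28, and label donors from the latter, provided controls pass and running remains sufficient. State the assay and window on the label, since arrhythmic running does not prove a stopped clock. The decline is not consistent across laboratories, so check this batch's actograms for it.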